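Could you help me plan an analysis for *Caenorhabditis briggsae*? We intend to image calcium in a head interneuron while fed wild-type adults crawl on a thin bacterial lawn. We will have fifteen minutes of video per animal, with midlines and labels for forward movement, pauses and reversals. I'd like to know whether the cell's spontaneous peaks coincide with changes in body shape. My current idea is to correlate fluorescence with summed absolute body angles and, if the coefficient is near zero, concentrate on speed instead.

I would look at two kinds of bending around the peaks before setting posture aside. In food-deprived adult *C. elegans* moving forward, peaks in the interneuron DVA are accompanied, on average, by briefly stronger undulation and weaker turning. Both total bending and whole-recording correlations miss this. The same masking isn't established for your neuron, your species or fed animals, so a flat total in your recordings would be inconclusive. Here is how to get a more informative answer.

First, convert each midline into signed angles between neighbouring segments. Twenty-four will do. Look over coiled frames and leave out those the tracker cannot trace properly.

Second, pool your wild-type *C. briggsae* postures and extract their principal components, the eigenworms. Hold that set fixed across any conditions you compare directly.

Third, split every posture, which is the step that matters most. Subtract from each angle its average over the recording, and project onto the eigenworms. Reconstruct with only the leading pair, then add the averages back to obtain the undulation mode. The difference between the real posture and that reconstruction, angle by angle, is the turning mode.

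Fourth, make three time series by adding up absolute angles in the undulation mode, the turning mode and the real posture. Compute each directly, as the first two won't usually sum to the third.

Fifth, use your movement labels to choose peaks within forward runs, discarding pauses and reversals. That keeps changes of locomotor state out of the comparison.

Finally, line up all three series on the same peaks and compare the one to two seconds before with the one to two seconds after. Reduce each animal to one mean difference per measure, and do your statistics across animals.

Run this whatever the correlation coefficient turns out to be. If either mode or the total shifts consistently around the peaks, keep posture in the project.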